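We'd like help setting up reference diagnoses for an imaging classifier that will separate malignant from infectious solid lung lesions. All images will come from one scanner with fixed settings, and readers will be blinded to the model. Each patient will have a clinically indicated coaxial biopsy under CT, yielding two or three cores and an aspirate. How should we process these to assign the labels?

Variation between scanners usually dominates such discussions, but your single protocol removes it.

Think instead about building a reference from incomplete samples. Choosing only the most sensitive one makes all of its misses part of your supposed truth. A less sensitive sample improves the reference whenever it catches cases that the first does not.

For you, labeling from cores alone would put some cancers in the benign class, and the model would be penalized for recognizing them. Aspirates miss more cancers than cores, but partly different ones, for reasons still unknown. Using both should roughly halve the misses, although the evidence is retrospective and local gains may differ.

Fix the cores in 10% formalin, and make a cell block for every patient too. Collect the aspirate through the introducer immediately before withdrawal, keep sterile portions for culture and tuberculosis PCR, and put what remains in formalin for paraffin embedding. Label a lesion malignant if either preparation shows cancer, allowing that it may also be infected. Confirm the other labels through microbiology together with surgery, further biopsy or about two years of follow-up.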